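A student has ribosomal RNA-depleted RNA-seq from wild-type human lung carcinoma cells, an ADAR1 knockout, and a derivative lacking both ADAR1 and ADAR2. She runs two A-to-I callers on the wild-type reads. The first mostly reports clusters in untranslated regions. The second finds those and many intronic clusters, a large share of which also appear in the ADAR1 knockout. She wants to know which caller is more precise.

**1. Should the shared intronic clusters count against the second caller?**

Their persistence does not make them false. Even outside neural cells, ADAR2 can maintain close to half of clustered Alu editing, chiefly in introns. Scoring survivors as errors punishes the more sensitive caller.

**2. How should she score the calls?**

She should measure E = G/(A+G) at reference adenosines in the same well-covered regions of each genotype. A cluster is accepted if E falls by at least 85% in the double knockout, false if E barely changes there, and ambiguous in between. Among resolved clusters, precision is accepted/(accepted + false).

**3. What does the single knockout tell her?**

It gives the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)], which she should calculate for introns and untranslated regions separately. Reports of residual editing are mixed, so she should also call each knockout independently. An excess of A-to-G and T-to-C clusters over C-to-T and G-to-A controls, seen only in the single knockout, confirms surviving editing.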